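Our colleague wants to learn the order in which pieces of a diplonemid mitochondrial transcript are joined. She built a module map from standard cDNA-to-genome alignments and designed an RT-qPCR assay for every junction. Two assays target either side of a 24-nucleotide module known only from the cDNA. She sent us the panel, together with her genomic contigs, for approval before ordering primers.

This panel could report a joining step that never happens. The 24 bases may be a neighbouring module's end, unaligned because of dense A-to-I and C-to-U editing, so one assay would track editing instead of splicing. Before ordering, she should extend both neighbours into their genomic flanks, without gaps and in transcript orientation, permitting genomic A opposite cDNA G and genomic C opposite cDNA T. If the stretch is covered, she should redesign for a single junction, keeping primers off edited sites. If it is not, its origin and both junctions remain provisional.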